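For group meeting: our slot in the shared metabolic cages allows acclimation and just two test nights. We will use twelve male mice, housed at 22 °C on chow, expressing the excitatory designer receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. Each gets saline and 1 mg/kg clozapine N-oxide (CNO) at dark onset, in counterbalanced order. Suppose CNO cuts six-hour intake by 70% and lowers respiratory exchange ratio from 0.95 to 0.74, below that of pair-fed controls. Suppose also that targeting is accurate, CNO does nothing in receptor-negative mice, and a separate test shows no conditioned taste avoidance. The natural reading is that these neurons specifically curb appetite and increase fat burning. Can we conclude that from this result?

Let's see what else could give us those numbers. Counterbalancing handles order, receptor-negative mice handle CNO itself, and the targeting is accurate, so I'm comfortable attributing the effect to these neurons. The lack of taste avoidance argues against nausea, although it doesn't tell us whether the mice are warm, alert and able to eat.

Now, a ratio of 0.74 says that fat supplies most of the fuel, but it doesn't say how much fuel is burned. Fat oxidation scales roughly with oxygen consumption times one minus the ratio. Against saline, that second factor rises from 0.05 to 0.26, so fat burning probably does increase, but eating less would do that anyway. The pair-fed comparison is the one that counts. If those mice sat at, say, 0.80, a fall of only about a quarter in oxygen consumption would erase the apparent advantage.

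Could metabolism fall that far? At 22 °C a mouse spends a substantial share of its energy keeping warm, and this brainstem region can suppress thermogenesis and cardiovascular output. Driving it hard could produce a cold, inactive, torpor-like animal. That mouse would eat little, run mostly on stored fat and need not learn any taste avoidance. Pair-feeding wouldn't exclude this, because it matches the food without reproducing the induced state. We don't know that this happens, but it fits every supposed result.

Fortunately, separating the readings needs no extra night. The cages already record the gases, so we should extract absolute energy expenditure and fat oxidation, and track body temperature and activity during the same two sessions. Until those exclude a general shutdown, I'd conclude only that activation reduces intake and shifts the fuel mix toward fat, without claiming a specific effect on appetite or fat burning.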